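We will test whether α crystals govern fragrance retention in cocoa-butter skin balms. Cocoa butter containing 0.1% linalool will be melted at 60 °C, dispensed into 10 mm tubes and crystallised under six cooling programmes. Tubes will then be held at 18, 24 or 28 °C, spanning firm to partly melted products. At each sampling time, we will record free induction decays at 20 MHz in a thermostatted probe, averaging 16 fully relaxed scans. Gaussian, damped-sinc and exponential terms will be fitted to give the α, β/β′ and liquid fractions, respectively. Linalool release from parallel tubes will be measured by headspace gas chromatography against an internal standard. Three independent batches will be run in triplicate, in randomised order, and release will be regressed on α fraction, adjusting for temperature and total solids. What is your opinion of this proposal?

Everything rests on the α fraction, so I first ask what becomes of those crystals after cooling. Melting at 60 °C should erase crystal memory, and fast cooling can certainly produce α. In cocoa butter, however, α melts in roughly the low twenties Celsius and converts to β′ within roughly minutes to hours at 18 °C. At 24 and 28 °C I would expect essentially none, and at 18 °C it may vanish before much fragrance escapes. The six programmes could still leave different crystal sizes, pores and cracks, all of which could affect release.

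The fit may nevertheless keep reporting α. A free induction decay reflects proton mobility and dipolar coupling, so assigning a Gaussian term to one polymorph is an assumption. That term could also absorb disordered solid, crystal surfaces or imperfections in the damped-sinc description, particularly in partly melted samples. Apparent α might then correlate convincingly with release because both reflect disorder. Adjusting for temperature and total solids would not remove that link.

Other NMR concerns seem smaller. Full relaxation prevents saturation of the solid signal, the thermostatted probe limits melting during measurement, and 0.1% linalool contributes negligible signal.

The linalool itself should be largely excluded from crystals and concentrated in the remaining oil, an effect that the total solids adjustment partly covers. Conventional heated headspace incubation would destroy the structure under study, but I read the parallel tubes as being sampled at their holding temperatures, which is appropriate.

I think the proposal carries a high risk of attributing retention to crystals that are no longer present, and I am fairly confident of that. I would make two changes. First, check the Gaussian assignment by temperature-controlled X-ray diffraction on identically treated samples, calling it α only where the characteristic reflection near 4.2 Å tracks it. Second, move the α comparison to colder holds and earlier times where diffraction confirms that it persists, accepting that it may prove irrelevant to balms stored at room temperature.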